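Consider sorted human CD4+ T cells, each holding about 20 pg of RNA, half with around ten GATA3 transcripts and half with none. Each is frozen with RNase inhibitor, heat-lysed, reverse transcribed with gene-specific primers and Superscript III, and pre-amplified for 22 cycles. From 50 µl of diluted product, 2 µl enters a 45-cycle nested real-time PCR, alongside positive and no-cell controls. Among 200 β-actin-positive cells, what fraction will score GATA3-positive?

The obvious expectation is that about half the cells, or 100 of the 200, will score positive, since half contain GATA3 transcripts.

What could undo this is the small number of starting molecules. Only 2 µl of the 50 µl enters the final PCR, and 4% of ten transcripts is just 0.4 of a molecule. If that sample were taken before amplification, most expressing cells would be missed. Here it is taken afterwards. Twenty-two cycles give up to about four million copies of each cDNA, so the aliquot would hold roughly 170,000 copies from a single starting molecule. Even at 80% efficiency per cycle it would hold roughly 16,000, which a 45-cycle nested PCR will detect easily.

The step where chance does operate is reverse transcription, because at least one transcript must survive lysis and be copied. The RNase inhibitor limits degradation, the whole lysate is used, and gene-specific primers direct the enzyme to the target. Suppose, as a rough estimate, that each transcript has a 30 to 50% chance of becoming amplifiable cDNA. The chance of missing all ten then ranges from 0.7 to the tenth power, about 3%, down to 0.5 to the tenth power, about 0.1%. Even at a poor 20% conversion, about 89% of expressing cells would be detected. Counting only β-actin-positive wells also removes those in which no cell was deposited or the reaction failed outright.

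Cells without GATA3 transcripts should remain negative with the usual intron-spanning assay, and the no-cell controls check for contamination.

The straightforward expectation therefore holds. Close to 50% of the cells will score GATA3-positive, or roughly 95 to 100 of the 200 on average. The few missed cells matter less than ordinary sampling variation, which has a standard deviation of about seven cells.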